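Aminooxyacetate is supposed to show how much hydrogen sulfide a bacterial enzyme makes. I read that it can actually increase the gas, probably because it inhibits related enzymes that consume sulfide while other producers carry on.

Bafilomycin is supposed to reveal proteins bound for lysosomes by halting their digestion. But its target pump also acidifies the Golgi, where cargo can collect, probably unable to leave. Delivery is then underestimated. Both tools disturb a second process on which the answer depends.

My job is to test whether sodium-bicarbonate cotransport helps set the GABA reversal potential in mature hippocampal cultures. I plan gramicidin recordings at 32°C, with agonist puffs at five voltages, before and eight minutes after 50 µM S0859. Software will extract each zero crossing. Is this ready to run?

I too am trusting a blocker to leave the rest of my assay alone. As bafilomycin disturbs the route being traced, this drug hits the receptor I use as a probe. With little current left, I could mistake an unreliable crossing for altered anion gradients.

It isn't ready. S0859 at 50 µM can abolish postsynaptic GABA-A responses within minutes, though glutamatergic currents survive. I'll first record whole-cell in tetrodotoxin, with defined chloride and strongly buffered pH, puffing 30 µM isoguvacine and fitting I = g(V − E_GABA). A fall in g beyond vehicle rundown indicates receptor block. For the real question, I'll use transporter knockdown, verifying slower pH recovery and intact GABA-A conductance.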